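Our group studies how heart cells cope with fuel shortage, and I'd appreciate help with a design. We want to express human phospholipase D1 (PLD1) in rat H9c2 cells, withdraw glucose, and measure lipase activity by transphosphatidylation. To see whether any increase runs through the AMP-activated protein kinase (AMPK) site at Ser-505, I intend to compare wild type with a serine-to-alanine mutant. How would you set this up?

I would make S505Q your main mutant. Both alanine and glutamine prevent AMPK from phosphorylating this position, but alanine may also eliminate resting lipase activity. The evidence for that is thin, yet the consequence would be serious, because a dead enzyme stays flat after glucose withdrawal however the normal enzyme is regulated. In HEK-293 cells, S505Q has near-normal resting activity and ignores glucose removal, which roughly doubles wild-type activity. The size of the response may differ in your heart cells.

Sequence the entire insert, then express wild type, S505Q and empty vector in parallel. You can add S505A to see for yourself whether it is inactive. Measure activity in fed cells first, and blot for PLD1. Subtract the empty-vector value, which accounts for the rat cells' own lipase, and compare constructs at matched expression.

Next, withdraw glucose and measure both activity and Ser-505 phosphorylation, giving each condition its own vector control. If wild type rises while S505Q keeps its resting activity but loses phosphorylation and stimulation, conclude that the response depends on this site.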